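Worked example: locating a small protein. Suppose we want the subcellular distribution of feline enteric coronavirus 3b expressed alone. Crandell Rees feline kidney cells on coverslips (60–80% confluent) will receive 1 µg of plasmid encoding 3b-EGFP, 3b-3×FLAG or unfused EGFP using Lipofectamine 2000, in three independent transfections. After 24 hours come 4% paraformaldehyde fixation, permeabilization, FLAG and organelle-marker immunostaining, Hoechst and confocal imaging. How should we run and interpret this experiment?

Let's imagine we get clean images, the markers behave, free EGFP is diffuse, and our localization is still wrong. What could we have missed?

One candidate is the cell, since every control shares a kidney line and the virus normally infects enterocytes. To mislead us, 3b would need a gut-specific partner or modification, or polarized sorting. But the machinery for nuclear, mitochondrial and ER targeting is broadly conserved, and these cells are feline. A different major destination is unlikely, and our question concerns 3b expressed alone anyway.

Another is the tag. EGFP, at 27 kDa, is roughly three times the size of 3b and could distort its distribution, which is why the small FLAG version is valuable. Both tags sit at the C-terminus, so they could agree while masking the same signal. That requires a signal dependent on a free C-terminus, which is a minority case. We would try an N-terminal tag if both patterns were featureless, remembering that it could itself block an N-terminal targeting sequence.

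Finally, fixation and permeabilization could redistribute a small protein, or antibody could penetrate a dense compartment such as the nucleolus poorly. Direct EGFP fluorescence covers antibody access, and a quick look at live cells covers fixation.

So we can run this as planned. We image healthy cells with low to moderate expression, take sequential confocal stacks, and use untransfected cells to set FLAG background. We compare against mitochondrial, ER, Golgi and nucleolar markers, scoring the fraction of cells with each pattern per transfection. Enrichment shared by both fusions and absent with free EGFP is good evidence of targeting by 3b, and it may involve more than one compartment. Diffuse nuclear signal alone doesn't show active import, because both fusions are small enough to diffuse in. We report the shared pattern as the distribution of 3b expressed alone in these cells.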